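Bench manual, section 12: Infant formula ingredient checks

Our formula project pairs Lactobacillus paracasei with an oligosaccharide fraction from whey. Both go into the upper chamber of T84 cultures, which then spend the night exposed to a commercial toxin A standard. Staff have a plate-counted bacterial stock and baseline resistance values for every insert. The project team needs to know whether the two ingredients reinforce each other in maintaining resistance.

1. Begin around 10⁵ cfu/mL, because cooperation between the ingredients can be strongest at low inocula and lost beyond 10⁷.
2. Cover 10³ to 10⁸ in tenfold steps, since that starting value has limited support. Include each ingredient alone for comparison.
3. Challenge every dose with toxin. Overdosed monolayers can otherwise look normal.
4. Subtract both individual protective effects from the combined effect, and adopt the inoculum with the greatest remainder, which marks the strongest synergy.
5. Keep acidic wells in the analysis, because protective cultures can fall to about pH 5.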